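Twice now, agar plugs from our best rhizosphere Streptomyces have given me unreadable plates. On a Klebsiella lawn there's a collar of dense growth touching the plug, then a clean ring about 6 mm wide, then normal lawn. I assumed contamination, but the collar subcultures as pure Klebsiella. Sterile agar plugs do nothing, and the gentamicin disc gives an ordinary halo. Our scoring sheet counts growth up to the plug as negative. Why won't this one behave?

That clear ring is very likely real inhibition. Klebsiella can grow right beside an active Streptomyces yet be inhibited farther out, a pattern called a paradoxical zone, or Eagle effect.

The cause is uncertain. The compound may induce resistance, precipitate or work poorly at high concentration. The plug may also release nutrients, or something that locally protects Klebsiella, such as a pH shift or an enzyme that inactivates the antibiotic. Sterile plugs wouldn't reproduce these products of growth.

Record it as inhibition with inner growth, measure both ring edges, and amend the scoring sheet to count inhibition at any distance from the plug.

Next, test a twofold dilution series of neutralised, filtered culture fluid in wells, alongside an ethyl acetate extract of the agar on dried discs, with a solvent control. An ordinary halo from the extract suggests you've removed a protective factor, while a collar that persists only at high extract doses suggests a concentration effect. Retest the collar subculture too, as the same ring would argue against resistant mutants, though not temporary, induced resistance.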